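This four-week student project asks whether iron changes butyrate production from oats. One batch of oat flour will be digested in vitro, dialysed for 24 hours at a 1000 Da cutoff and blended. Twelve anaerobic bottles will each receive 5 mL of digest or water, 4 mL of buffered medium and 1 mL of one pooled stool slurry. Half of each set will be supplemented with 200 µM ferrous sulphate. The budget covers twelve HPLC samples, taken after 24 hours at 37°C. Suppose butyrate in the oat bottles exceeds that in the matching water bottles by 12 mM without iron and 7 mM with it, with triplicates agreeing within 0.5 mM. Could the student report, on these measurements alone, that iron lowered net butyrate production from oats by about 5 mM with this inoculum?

The comparison we want is a difference between two differences, 12 minus 7, so let us see whether anything besides the supplement could produce it. We have no time zero samples, and stool brings both butyrate and fermentable material. But every bottle gets the same slurry, and each iron level has its own water control, so that background is subtracted. Any butyrate already in the digest is the same with and without iron and cancels too.

Could dialysis have spoiled the substrate? It removes small sugars, much as absorption would, while retaining fibre. Digestive enzymes also stay behind and may ferment a little, which the water controls do not cover. Protein is a fairly poor source of butyrate, though, and its contribution would matter here only insofar as iron changed it. That is an unlikely source of a 5 mM shift, and calling the substrate oat digest describes it accurately.

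Next we might suspect the sulphate, since sulphate reducers can consume butyrate. At roughly two butyrate molecules per sulphate, 0.2 mM could directly remove only about 0.4 mM. Nor should so little salt appreciably acidify a buffered medium. Some iron may precipitate or bind to oat phytate, but our claim concerns iron added, so we need not know how much stays free.

Could noise or timing mislead us? Triplicates agreeing within 0.5 mM put the uncertainty well below the effect. A single endpoint cannot distinguish slower production from a lower final yield or greater consumption, but net production at 24 hours covers all of these. One pooled slurry tells us nothing about variation between people, and the claim is already limited to this inoculum.

So yes, we can be confident in that reading without further samples. The student can report that 200 µM iron, added as ferrous sulphate, lowered net butyrate production from the oat digest by about 5 mM at 24 hours with this inoculum.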